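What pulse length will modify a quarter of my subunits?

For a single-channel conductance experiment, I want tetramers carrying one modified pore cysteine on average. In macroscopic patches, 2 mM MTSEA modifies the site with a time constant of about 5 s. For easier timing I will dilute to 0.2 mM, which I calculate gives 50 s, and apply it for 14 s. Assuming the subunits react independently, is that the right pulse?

You could overshoot badly. At millimolar concentrations, a slow step such as cysteine exposure may limit modification, so tenfold dilution might merely double τ. Your pulse would then modify about three quarters of the subunits.

This behavior is not established for every site, so measure τ at 2, 0.5 and 0.1 mM at your working pH. Fit τ = a + b/C without forcing a to zero, read off τ at 0.2 mM, and pulse for 0.29τ. Repeat the series if you change pH, since more thiolate need not mean faster labeling.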